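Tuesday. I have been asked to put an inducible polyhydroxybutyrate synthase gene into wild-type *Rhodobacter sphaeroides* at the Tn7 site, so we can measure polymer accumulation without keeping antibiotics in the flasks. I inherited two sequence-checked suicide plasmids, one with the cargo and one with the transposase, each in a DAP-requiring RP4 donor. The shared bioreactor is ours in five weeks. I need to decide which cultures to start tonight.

My instinct is two donors plus recipient, but in this organism that could leave me with bare plates. I will also inoculate a DAP-requiring pEVS104 helper. It feels pointless with RP4 already in both donors, yet it improves recovery. The evidence is slim, so I will keep one helper-free spot for comparison.

I cannot afford to begin a fallback late. This week I will also introduce pBBR1 expressing tnsABCD into the recipient, since having transposase there beforehand should boost yield substantially. Those integrants will need unselected growth and patching to find plasmid-free clones.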